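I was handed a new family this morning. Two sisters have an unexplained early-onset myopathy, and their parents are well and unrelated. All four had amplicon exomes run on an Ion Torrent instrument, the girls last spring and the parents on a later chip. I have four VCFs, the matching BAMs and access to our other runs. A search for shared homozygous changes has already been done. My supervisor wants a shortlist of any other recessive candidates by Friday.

My first impulse is to ask for genes with one paternal and one maternal hit. But that needs two more calls to succeed. If each carrier is missed independently with probability m, I lose 1 − (1 − m)², roughly 2m, of the real pairs seen in the girls. This instrument struggles with homopolymers, so m could be much worse at the very site I need. A miss can even look like a confident reference genotype.

So I should begin with the sisters. I'll pull every gene where they share at least two rare heterozygous coding or splice-region changes, with no muscle gene list and no conditions on the parents. Only then will I add a column saying father, mother, both or neither. Pairs split between the parents go on top, and those with a "neither" stay beneath them.

What would "neither" mean? I can hardly believe in the same mutation arising twice. It could be an overlooked carrier, a mosaic parent or a recurring instrument error, and I need reads to tell. I'll open all four BAMs at each such position, however good the quality score, and compare depth, alternate counts, strands and neighboring indels. If a parent looks like the daughters, inheritance is likely. If unrelated runs look that way too, I suspect noise. If the amplicon barely worked, I write "unresolved."

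I'll strike a pair on inheritance only when the reads justify it, say with both changes plainly in the healthy father and full penetrance. A lone population homozygote next to a repeat could itself be miscalled, so that won't suffice. Whatever remains needs Sanger confirmation in all four, plus RNA work if splicing is implicated.

The case for working this way rests on a single family, and I don't know whether joint calling would solve the problem. I'll tally convincing shared variants lacking a parental call, within repeats and elsewhere, and explain each gene the strict query would drop. Friday's note must say that deletions need their own search and that anything uncalled in the girls stays invisible.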